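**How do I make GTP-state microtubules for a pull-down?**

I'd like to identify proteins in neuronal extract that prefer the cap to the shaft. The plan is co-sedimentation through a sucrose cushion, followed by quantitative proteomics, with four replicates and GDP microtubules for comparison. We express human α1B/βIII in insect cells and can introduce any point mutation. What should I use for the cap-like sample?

**Best answer**

Whichever mutation you pick to freeze the state will occur throughout the polymer, and your candidates may recognise how its subunits are arranged. Arrangement is vulnerable here, because a deviation too slight to matter once can matter greatly when every neighbour has it too.

Most people would pick αE254Q, since it keeps its GTP, resists catastrophe and binds EB3 evenly. Nevertheless, it assembles too readily, curves and has just half the lattice expansion of the best mimic, probably because the lattice compounds the small change. Proteins that sense expansion could look indifferent and drop off your list, even while EB3 reassures you as a positive control.

Don't rely on that single mutant. Make αE254N too, and polymerise about 20% Q with 80% N, at 10 µM total with 1 mM GTP. Before scaling up, use seeded growth to find the fraction between 5% and 30% Q that reproduces wild-type speed. Check nucleation and protofilament number independently, then confirm the ratio in an extract-free pellet by mass spectrometry against known mixtures. Use that ratio for all four replicates.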